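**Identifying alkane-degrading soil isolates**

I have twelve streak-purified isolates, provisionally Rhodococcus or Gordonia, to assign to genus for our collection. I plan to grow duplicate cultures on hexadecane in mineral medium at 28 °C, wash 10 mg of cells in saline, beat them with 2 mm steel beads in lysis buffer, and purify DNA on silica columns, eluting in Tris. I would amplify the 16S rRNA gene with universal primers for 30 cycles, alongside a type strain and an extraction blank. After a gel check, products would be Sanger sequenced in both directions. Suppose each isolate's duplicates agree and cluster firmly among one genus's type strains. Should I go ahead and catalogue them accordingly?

Rhodococcus and Gordonia growing on hexadecane have hydrophobic surfaces, cling to oil droplets and often store lipid. During the saline wash, some will clump or float instead of pelleting. This could reduce recovery, but the lost and retained cells of a purified isolate carry the same 16S genes. Any starvation or stress during washing likewise leaves the sequence unchanged.

The cells next meet beads that are large for bacterial disruption. Their tough, mycolic acid-rich envelopes would break more efficiently with fine glass or zirconia beads, so many may survive 2 mm steel. In a mixed community, that would bias the result towards easily lysed organisms. Here, 10 mg represents very roughly a billion cells or more of one isolate, and lysing even a small fraction should supply enough template for 30 cycles. Residual hexadecane should largely be removed during purification. Serious inhibition or inadequate lysis would show as a weak or absent band, not a convincing wrong genus.

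Poor lysis could let an easily opened contaminant dominate, but that would generally produce mixed traces or an unrelated genus. Streak purification makes this less likely, the blank checks for reagent DNA, and the type strain checks the workflow. Agreeing duplicates that fall within an expected genus would be hard to explain by such contamination.

Finally, 16S often cannot separate closely related species, but bidirectional reads normally distinguish these two genera well. Small differences between gene copies are unlikely to shift a firm placement, and the catalogue requires only the genus.

Given the stated agreement and firm clustering among type strains, the risk of misassignment is low. Go ahead and catalogue the isolates as planned, with high confidence at genus level.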